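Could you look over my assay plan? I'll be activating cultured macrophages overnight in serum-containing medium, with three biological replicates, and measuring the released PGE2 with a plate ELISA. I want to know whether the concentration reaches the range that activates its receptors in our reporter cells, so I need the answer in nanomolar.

Your answer depends on an absolute value, so cross-check the kit. A PGE2 ELISA can read notably above liquid chromatography with tandem mass spectrometry (LC-MS/MS), and an inflated value could wrongly put you in the active range. This is documented for one kit in mouse marrow-derived macrophages after 24 hours of Pam3CSK4, and not every lab sees it.

Divide your three supernatants between the methods and snap-freeze at once. Give both methods supernatant from activated, indomethacin-treated cells too, with and without a verified PGE2 spike near your sample level. Nobody has shown which is more accurate here against known amounts.

For LC-MS/MS, add 2.1–2.9 ng PGE2-d4 per 1 mL before extraction, resolve PGE2 from the equal-mass PGD2, and read the PGE2/PGE2-d4 ratio against a concurrent standard curve.

Recalibrate any method that misreads the spike, using verified PGE2 in your medium, and repeat. When both read it correctly, matching samples let you keep the ELISA for this setup. If ELISA stays higher, compare the LC-MS/MS value with your receptor range.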